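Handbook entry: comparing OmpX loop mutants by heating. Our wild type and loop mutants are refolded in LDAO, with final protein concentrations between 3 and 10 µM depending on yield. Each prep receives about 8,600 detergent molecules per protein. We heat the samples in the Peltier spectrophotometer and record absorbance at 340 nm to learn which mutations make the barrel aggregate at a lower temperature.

Most people first compare these curves directly, since the ratios match. However, concentrated preps can aggregate later, apparently because extra detergent protects more than extra protein harms, even with micelles in large excess.

1. Prepare 5–25 µM protein in 1% LDAO. This isolates protein's effect, usually a falling midpoint.
2. Prepare 2.5, 5, 10 and 20 µM in 0.5, 1, 2 and 4% LDAO, respectively. This series is essential because it can trend the opposite way.
3. Check circular dichroism and oligomer content, since matched ratios do not guarantee matched folding.
4. Scan both series against detergent-matched blanks at several rates within 0.5–5°C/min, because faster heating raises midpoints.
5. Fit sigmoids and plot midpoints against concentration and rate, since shifts must be measured for each system. Missing transitions get no midpoint.
6. Compare mutants at one well-folded condition with complete transitions and linear trends, perhaps 5 µM, 1% and 1°C/min, so that only the mutation differs.
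7. Confirm with independent refoldings and 215 nm melts, because scattering reports aggregation only. Neither readout gives equilibrium stability here.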